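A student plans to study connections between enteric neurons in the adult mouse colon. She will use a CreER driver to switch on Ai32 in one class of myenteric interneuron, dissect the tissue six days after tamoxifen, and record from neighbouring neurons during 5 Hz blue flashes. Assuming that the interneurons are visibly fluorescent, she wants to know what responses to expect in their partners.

Should she expect every connected partner to respond?

She can't count on it, because fluorescent cells may not fire. In the dorsal horn of young Nos1-CreER;Ai32 mice, modest flashes give only subthreshold responses a week after tamoxifen, and photocurrents are much larger at three weeks. In adult gut, this is a risk to check, and the timing may differ.

How can she find out what her flashes do?

She should patch labelled neurons using her mapping preparation and light, and count spikes during ten 5 ms pulses at each of 0.1, 2 and 10 Hz. She should then measure photocurrent at −70 mV with a 500 ms step. Tiny currents without spikes call for a later retest or more light. Large currents with poor spiking mean that waiting may not help. If only faster rates fail, she should avoid them.

What schedule should she adopt?

She should try about three weeks after induction and verify firing then. Once it is reliable, she should map at 0.1 Hz and confirm responses with short, invariant latencies in tetrodotoxin plus 4-aminopyridine.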